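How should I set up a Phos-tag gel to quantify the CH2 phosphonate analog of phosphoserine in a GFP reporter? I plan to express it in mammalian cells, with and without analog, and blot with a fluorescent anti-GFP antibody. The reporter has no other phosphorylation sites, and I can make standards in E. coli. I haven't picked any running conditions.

Best answer. Extra bands from native phosphorylation would be the usual headache, but your reporter has no other sites. The catch is that the protocols you'll find were developed for the thing you're imitating. Lookalike molecules needn't move alike, so a recipe that sharpens one can wash out the other. Copy a phosphoserine recipe and you could report much less incorporation than you have.

Despite what its pKa implies, the analog tends to run way above both phosphoserine and serine, and goes fuzzy if you wait for those to split. The reason is unknown and the evidence slim, so make all three standards.

Start with an 8% gel, 25 mA, 100–120 minutes. Stop as early as you can while keeping a tight, separate analog band, and let the other two sit together. Blot the full resolving gel. Your band is the high one that lines up with the analog standard and is missing from unfed cells. Report upper / (upper + lower).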